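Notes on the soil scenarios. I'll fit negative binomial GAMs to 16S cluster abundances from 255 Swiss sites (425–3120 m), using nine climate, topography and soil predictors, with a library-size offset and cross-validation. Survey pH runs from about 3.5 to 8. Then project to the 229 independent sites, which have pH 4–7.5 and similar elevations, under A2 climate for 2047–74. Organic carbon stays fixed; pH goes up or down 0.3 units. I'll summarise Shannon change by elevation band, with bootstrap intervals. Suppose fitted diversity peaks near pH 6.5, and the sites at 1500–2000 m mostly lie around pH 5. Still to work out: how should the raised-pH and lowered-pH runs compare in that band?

Each GAM gives a cluster's expected abundance as a sum of smooth predictor effects on the log scale, and Shannon diversity is calculated from the resulting proportions. Both runs share the same climate and organic carbon, so their difference comes from moving along the fitted pH curves. A typical site in this band goes from pH 5 to either 5.3 or 4.7, both on the rising side of a diversity curve that peaks near 6.5.

Smooths can behave badly beyond their training data, so is this an extrapolation? Even across all projection sites, the shifted pH spans only 3.7–7.8, inside the surveyed range, and this band sits comfortably within it. Warming of roughly 2–4 °C corresponds to descending about 300–700 m, which gives these sites temperatures already sampled lower down. Novel warmth mainly concerns the lowest sites and should not affect this comparison.

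The raised-pH run should therefore give higher Shannon diversity than the lowered-pH run at 1500–2000 m. Relative to climate change alone, raising pH should add diversity and lowering it should remove some, with the loss possibly a little larger if the curve flattens towards its peak. Whether each ends above or below today's value depends on the shared climate effect. I'll bootstrap the paired difference between runs at each site, and I expect raised minus lowered to be positive.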